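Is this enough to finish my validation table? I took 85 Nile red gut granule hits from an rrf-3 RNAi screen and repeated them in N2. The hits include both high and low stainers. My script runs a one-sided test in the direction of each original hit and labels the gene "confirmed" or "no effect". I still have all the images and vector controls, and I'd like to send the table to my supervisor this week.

That table would print "no effect" beside a gene that dimmed rrf-3 worms but made N2 dramatically brighter. Your script assumes N2 gives a quieter version of the same answer. Often it does, but you should expect a few real changes of direction too.

Rerun the tests two-sided on log2(knockdown / vector), using each strain's own vector wells. Plot the strains against each other and inspect the quadrants where signs disagree. Use four labels: retained, weakened, unresolved and reversed. Reserve the last for confidence intervals on opposing sides of zero, and repeat those genes with both strains side by side, stage matched, checking for unhealthy animals.

For any that hold up, thin the RNAi culture with vector bacteria and feed it to rrf-3. A switch to the N2 direction suggests that mild and severe depletion act differently. Without a switch, try intestinal versus neuronal RNAi, since the sensitized strain silences in more tissues. Both explanations remain unproven, so get mutant or rescue evidence before assigning those genes a regulatory role.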